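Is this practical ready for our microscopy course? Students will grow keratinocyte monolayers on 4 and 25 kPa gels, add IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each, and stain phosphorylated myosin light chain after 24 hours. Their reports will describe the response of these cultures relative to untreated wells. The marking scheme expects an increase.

Best answer. Soft gels and inflammatory cytokines bring to mind the risk of letting a flat culture speak for a layered tissue. That goes wrong when the conclusion crosses between architectures: this cocktail lowers myosin phosphorylation in stratified epidermis despite raising it in monolayers, possibly because the cells are anchored differently.

Your students, however, will measure monolayers and report on those same monolayers. The increase holds at this dose and time from 0.5 to 50 kPa, which covers both gels. Run the practical as planned. Have them subtract background, divide treated intensity by the untreated value at the same stiffness, and expect a ratio above one.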